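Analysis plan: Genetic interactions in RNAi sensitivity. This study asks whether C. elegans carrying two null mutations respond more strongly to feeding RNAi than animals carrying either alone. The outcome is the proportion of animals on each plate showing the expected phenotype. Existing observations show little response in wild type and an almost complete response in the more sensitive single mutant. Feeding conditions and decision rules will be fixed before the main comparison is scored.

Nearly complete penetrance can lie just above a steep drop, where losing about a third of the dose leaves few animals affected. A logarithmic pilot could therefore put every diluted plate below the informative range.

We will instead test the more sensitive single mutant on 100%, 85%, 75%, 67% and 50% RNAi culture by volume, with density-matched vector culture as the remainder. The working dose will be the highest giving approximately 5–20% penetrance. A low baseline suffices because the hypothesis predicts only an increase. If adjacent doses straddle that range, we will test between them. Lower doses will be added only if penetrance remains high at 50%. Evidence for this window is sparse, so the pilot is mandatory.

All genotypes will share a plate batch at a moderate temperature, each with vector-only controls. Runs with every strain near the floor or the ceiling will be classed as uninformative and repeated at an adjusted dose. We will report enhancement when the double exceeds both singles and a second, inherently weak clone agrees.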